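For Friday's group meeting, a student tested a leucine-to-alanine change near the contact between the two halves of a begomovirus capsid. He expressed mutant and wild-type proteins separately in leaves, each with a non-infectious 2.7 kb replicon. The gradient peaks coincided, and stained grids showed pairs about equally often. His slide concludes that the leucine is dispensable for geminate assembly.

Tallying pairs is the natural first move, but it can hide a complete defect. DNA of this length allows two closed shells to sit together as a "double", with much the same density as a geminate.

He should reopen both image sets with their identities concealed and reserve "geminate" for pairs divided by a straight line from edge to edge. Rounded pairs lacking it, singles and uncertain objects each need their own tally. His conclusion holds only if true geminates occur at the wild-type frequency. Meanwhile, the slide should say "paired particles".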